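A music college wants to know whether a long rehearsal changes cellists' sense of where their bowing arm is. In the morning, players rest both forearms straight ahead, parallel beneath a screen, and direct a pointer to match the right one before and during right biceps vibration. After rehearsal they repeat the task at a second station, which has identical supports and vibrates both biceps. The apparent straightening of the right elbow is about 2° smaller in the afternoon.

**Does this show an effect of rehearsal?**

It does not. When forearms are parallel, vibrating the unjudged biceps can itself shrink the illusion by 2–3°, about a fifth.

**Why does the pointer not prevent that?**

It changes only how players answer. The brain probably still compares muscle spindle signals from the aligned arms.

**What should the college change?**

It should use identical vibration at both sessions and swing the left forearm outward about 90° at the same elevation, largely removing its contribution. Evidence is sparse, so it should confirm that left vibration then makes little difference.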